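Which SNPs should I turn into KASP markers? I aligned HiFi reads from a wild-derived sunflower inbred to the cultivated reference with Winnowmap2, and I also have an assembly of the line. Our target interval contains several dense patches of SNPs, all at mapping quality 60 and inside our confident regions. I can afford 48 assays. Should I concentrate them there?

Check that those SNPs exist before ordering. Sequence unique to your line can pile onto related reference repeats, passing both your checks and causing worse errors than polyploidy does.

Simulate 10-fold and 30-fold reads from your assembly. Call with all of them, then with just those originating over halfway within one-to-one regions. Avoid patches that appear only without filtering, and choose SNPs your assembly supports. Remap with minimap2 too. Winnowmap2 keeps pace in humans but tends toward lower F1 in divergent plants. Support for that is sparse, so compare both against your assembly.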